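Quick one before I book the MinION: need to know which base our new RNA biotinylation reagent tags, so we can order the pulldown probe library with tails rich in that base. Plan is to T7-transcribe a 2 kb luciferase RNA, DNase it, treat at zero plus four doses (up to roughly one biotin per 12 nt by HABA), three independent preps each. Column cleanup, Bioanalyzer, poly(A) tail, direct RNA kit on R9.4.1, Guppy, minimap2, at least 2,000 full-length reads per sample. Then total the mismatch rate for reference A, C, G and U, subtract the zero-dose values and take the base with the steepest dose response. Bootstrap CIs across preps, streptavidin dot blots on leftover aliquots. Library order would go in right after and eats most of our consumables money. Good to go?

Picturing one treated RNA on its way through the sequencer, I see a molecule carrying up to roughly 170 bulky adducts. The Bioanalyzer should reveal degradation, and cleanup plus dot blots should establish that biotin is attached. Neither tells me whether that molecule can become a readable sequence.

After tailing and adapter ligation, it must pass through a motor protein and a narrow pore. Biotin adducts could stall it or distort its signal enough to prevent alignment. The full-length reads would then favor the least modified molecules, while HABA and the dot blots describe the whole population. Collecting 2,000 survivors does not remove that selection, which could flatten the true dose response.

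Suppose a tagged base does get through. An R9.4.1 pore senses roughly five nucleotides at once, so the adduct disturbs several successive current levels, and it may also alter movement while in the motor, some distance away. Guppy has no model for this chemistry and will choose whichever ordinary sequence fits best. Errors can therefore land on neighboring bases or appear as deletions, which your mismatch totals omit. The four bases also differ in how readily they are miscalled, with U and C especially easy to confuse. A reagent that tags G could plausibly produce its steepest mismatch slope at U.

Would the controls catch that? Subtracting the zero dose removes baseline errors, but these misplaced errors are caused by treatment and grow with dose. All three preparations would share the bias, so the bootstrap intervals could be tight around the wrong base. The dot blots would look equally convincing whichever base was tagged.

I would hold the order and make one change: replace the MinION readout with LC-MS of treated and untreated RNA digested to nucleosides, identifying the tagged base from the adduct's mass and fragments. I cannot say that the mismatch ranking would be wrong, but I am confident that the risk is too high to stake most of your consumables money on.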